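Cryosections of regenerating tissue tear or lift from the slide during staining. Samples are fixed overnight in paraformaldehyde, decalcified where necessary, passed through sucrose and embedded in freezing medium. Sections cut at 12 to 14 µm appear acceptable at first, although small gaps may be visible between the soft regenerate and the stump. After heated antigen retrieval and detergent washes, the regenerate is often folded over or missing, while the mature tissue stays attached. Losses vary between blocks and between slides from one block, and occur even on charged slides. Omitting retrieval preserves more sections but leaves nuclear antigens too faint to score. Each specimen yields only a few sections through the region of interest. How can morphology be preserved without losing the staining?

The gaps suggest that the watery regenerate is poorly infiltrated and never bonds properly to the glass, so heat then lifts it. Improve both embedding and retrieval.

1. Dry sections for 1 to 2 hours at 37°C, post-fix in 4% paraformaldehyde for 10 minutes and rinse. This also helps with existing blocks.
2. Replace boiling with citrate, pH 6, at 70°C for 40 to 60 minutes, and cool slides in the buffer. Wash them flat, without shaking, using no more than 0.1% detergent.
3. For new blocks, leave samples in 30% sucrose overnight, then equal parts sucrose and OCT for several hours, then OCT for an hour. Check that decalcification is complete, as a hard stump tears the junction.
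4. Cut with a fresh blade at about −20°C, with stump and regenerate meeting the edge together.
5. Fix small samples for only 2 to 4 hours, which may make retrieval unnecessary.

Test on spare tissue, inspecting after each step. Gaps before staining implicate embedding or cutting, while intact sections that lift implicate adhesion or heat.

If losses persist, perform retrieval on the whole fixed specimen before sucrose, so that the slides never need heating. For persistent tearing, use tape transfer or embed in 7.5% gelatin with 15% sucrose.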